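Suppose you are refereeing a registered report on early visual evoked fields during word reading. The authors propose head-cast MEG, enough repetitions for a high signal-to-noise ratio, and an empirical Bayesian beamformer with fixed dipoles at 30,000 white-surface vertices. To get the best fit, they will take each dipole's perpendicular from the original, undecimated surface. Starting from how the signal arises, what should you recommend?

Currents flow along pyramidal dendrites within cortical columns. A source of strength q and unit direction u produces the field qLu, where L is its three-component lead field, so fit depends on u. If columns run from each white vertex w to its pial counterpart p, the natural choice is the link vector, u = (p − w)/‖p − w‖.

In such recordings, links improve fit almost universally, while finer white-surface normals make no meaningful difference. Ask the authors to preserve vertex pairs through decimation, keep sources at w and recompute lead fields along the links.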